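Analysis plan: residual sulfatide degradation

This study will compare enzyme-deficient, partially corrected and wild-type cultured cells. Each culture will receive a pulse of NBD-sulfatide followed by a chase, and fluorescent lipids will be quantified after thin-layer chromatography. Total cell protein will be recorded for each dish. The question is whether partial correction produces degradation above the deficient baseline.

The primary outcome will be labeled product in the chase medium per milligram of cell protein. Products are mostly exported, so an outcome based on cell extracts would understate degradation.

Loading will exploit the negative charge of sulfatide. Each subconfluent 35 mm dish will receive 5 nmol probe, dissolved in 1.5 µL methanol and mixed with 1.5 µL of the cationic reagent FuGENE HD. Conventional albumin complexes deliver only about a quarter to a third as much, which could leave weak activity undetected. Because that estimate comes from one cell line, a pilot will compare both carriers for uptake and viability and fix the serum content, complexing time and reagent ratio. Microscopy will verify internalization.

Cells will be loaded for 6 hours at 37 °C, washed and chased for 18 hours. Medium lipids will be recovered on C18 columns and identified against NBD standards. Galactosylceramide and fatty acid will be reported separately relative to deficient controls. Fatty acid alone will not count as proof of arylsulfatase A activity.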